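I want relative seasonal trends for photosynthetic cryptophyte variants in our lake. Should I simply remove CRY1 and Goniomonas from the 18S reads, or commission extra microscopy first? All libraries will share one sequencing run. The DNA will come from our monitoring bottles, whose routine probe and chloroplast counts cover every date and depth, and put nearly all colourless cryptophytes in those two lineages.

Differences between runs would be most people's concern, but you have only one run.

You are using names to infer a trait, which goes wrong when an unexamined population shares the names. In cryptophytes, abundant cells without visible chloroplasts can apparently be classified with photosynthetic genera. They then survive the removal of CRY1 and Goniomonas, inflating the curve and distorting its timing, so that it has to come from plastid-scored cells instead.

That requires an appreciable number of colourless cells outside the two excluded lineages. Your monitoring looks for exactly those, independently of sequencing, in the same bottles and across the whole season, and they are rare. More microscopy would repeat what you know.

Take your first option. Remove CRY1 and Goniomonas, keep the Cryptomonas and Teleaulax/Plagioselmis variants, and plot their relative read abundance by date, separately for each depth.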